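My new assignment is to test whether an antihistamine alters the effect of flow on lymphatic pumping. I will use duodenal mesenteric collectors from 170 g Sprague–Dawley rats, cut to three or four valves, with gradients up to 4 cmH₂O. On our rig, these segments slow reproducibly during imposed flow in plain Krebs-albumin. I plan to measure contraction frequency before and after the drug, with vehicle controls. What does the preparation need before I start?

Segment length is the first thing I should think about. With pipette tips near 100 µm and gradients this small, rat mesenteric segments carrying three or four valves rarely show flow inhibition in ordinary solution. A drug could then appear inactive simply because there was no response for it to reduce. The normal way around that is to use two-valve segments, or 1 mM luminal L-arginine if the length is needed.

Our long segments, however, already slow reliably without a supplement. These collectors do respond in some setups, and ours is one of them. Shortening them would fix nothing, and arginine would turn a usable response into a pharmacologically enhanced one.

I will equilibrate as usual, then record two minutes each at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O. After up to ten minutes back at 3/3, I will require at least 75% of baseline amplitude. I will then apply drug or vehicle and repeat the sequence in the same vessel. I am keeping our present segments, pipettes and solution.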